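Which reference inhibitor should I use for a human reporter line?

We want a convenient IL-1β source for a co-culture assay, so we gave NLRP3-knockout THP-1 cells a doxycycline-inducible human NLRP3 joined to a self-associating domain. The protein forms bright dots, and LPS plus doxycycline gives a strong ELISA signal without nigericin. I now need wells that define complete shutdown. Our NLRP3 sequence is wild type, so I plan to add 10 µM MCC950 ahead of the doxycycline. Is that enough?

Those wells may read almost as high as vehicle, so test them before calling them your baseline. MCC950 stabilizes the closed NACHT domain. A tag that clusters NLRP3 enough to activate it probably loosens that state, and neither a wild-type sequence nor early dosing protects you from this. The evidence is limited to a few fusions in mouse macrophages, with the mechanism inferred, so your human line needs its own check.

Titrate MCC950 at 0.1–10 µM beside inhibitors that work differently, starting with oridonin at 0.5–2.5 µM and CY-09 at 1.5–6 µM. Add them 30 minutes before LPS and doxycycline, harvest about 11 hours later, and calculate 100 × treated/vehicle.

Verify your MCC950 on untagged NLRP3 with nigericin. Also run a trimerized pyrin domain, which signals without a NACHT domain, and reject any dose that suppresses it.

If only MCC950 fails, and a Walker A mutation that disables ATP binding silences the fusion, your reporter still signals through NACHT. Use the best alternative as your reference inhibitor and uninduced wells as your baseline.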